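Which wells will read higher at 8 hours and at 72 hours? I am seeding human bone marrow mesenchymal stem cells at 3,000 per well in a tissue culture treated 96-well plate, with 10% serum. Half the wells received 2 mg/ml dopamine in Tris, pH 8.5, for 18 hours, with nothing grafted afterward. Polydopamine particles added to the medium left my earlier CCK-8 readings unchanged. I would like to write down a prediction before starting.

The usual bet is that sticky, harmless polydopamine wins throughout, but that confuses attachment with proliferation. Predict coated wells higher at 8 hours and lower at 72, falling behind from around day one onward. Contact with the coating slows division, even with serum present, and your particle test cannot reveal that. Expect fewer cells with unchanged individual activity. Results vary among labs, so check by adding 24- and 48-hour readings, dividing coated by uncoated at each time, and dividing blank-corrected signal by cell number estimated from DNA.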